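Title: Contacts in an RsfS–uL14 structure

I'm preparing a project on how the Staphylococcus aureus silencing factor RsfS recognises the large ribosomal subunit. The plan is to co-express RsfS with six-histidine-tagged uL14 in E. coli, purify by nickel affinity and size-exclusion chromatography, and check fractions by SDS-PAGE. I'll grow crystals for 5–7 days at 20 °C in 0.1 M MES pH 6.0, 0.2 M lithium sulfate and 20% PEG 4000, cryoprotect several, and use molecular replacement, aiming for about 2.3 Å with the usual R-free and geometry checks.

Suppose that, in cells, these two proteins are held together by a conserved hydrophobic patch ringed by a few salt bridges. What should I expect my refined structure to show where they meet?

Let's imagine a structure with good R-free and geometry but the wrong interface. Those checks cannot distinguish a biological contact from crystal packing, and we have removed uL14 from the ribosome, exposing surfaces normally against RNA. Could RsfS settle on one of those? It would have to abandon its conserved hydrophobic partner surface, which remains accessible on free uL14. That is unlikely for a complex assembled during co-expression and carried through size exclusion. We can identify the real contact by conservation and by superposing uL14 onto a 50S subunit.

Our gels also cannot see what the crystallisation liquor does. Lithium sulfate at 0.2 M gives an ionic strength of roughly 0.6 M, which screens charges, and sulfate could occupy a basic site. That might loosen an exposed salt bridge, but sulfate tends to favour hydrophobic association. At pH 6, aspartate and glutamate remain mostly charged, as do lysine and arginine.

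We should therefore expect essentially the cellular interface: a tightly packed, largely water-free patch of conserved nonpolar side chains, ringed by a few salt bridges at roughly 2.7–4 Å, with hydrogen bonds and some ordered waters. At 2.3 Å the core should be clear, although a peripheral side chain or two may be disordered.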